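When does a higher score mislead? Dopamine transporter brain scans are stretched onto a template and scored from a fixed number of bright voxels. Small heads end up with oversized target regions, so only the brightest core is sampled and binding reads high.

In perception tests, a mask can hide some briefly flashed items better than others. A sorting rule that groups those items together scores better, probably because seeing nothing hints at the answer. In each case, an incidental trait earns points.

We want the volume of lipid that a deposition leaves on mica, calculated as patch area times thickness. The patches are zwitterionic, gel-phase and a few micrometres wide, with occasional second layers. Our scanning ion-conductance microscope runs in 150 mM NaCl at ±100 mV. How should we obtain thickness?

Patch and background differ in a trait that the probe senses, and such differences get counted as signal.

| Case | Intended quantity | Intruder |
|---|---|---|
| Brain scan | Binding | Head size |
| Sorting | Processing | Visibility |
| Lipid | Thickness | Surface charge |

The pipette keeps a wider gap over lipid than over charged mica, particularly at negative bias, exaggerating volume.

Do not average the biases: the gap is widest near neutrality and narrows for both charge signs, so the mean can nearly double the volume. Subtracting them measures charge contrast, almost linearly. Take thickness from the step between first and second layers, whose charges match. Without stacks, use modelled gaps or atomic force microscopy.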